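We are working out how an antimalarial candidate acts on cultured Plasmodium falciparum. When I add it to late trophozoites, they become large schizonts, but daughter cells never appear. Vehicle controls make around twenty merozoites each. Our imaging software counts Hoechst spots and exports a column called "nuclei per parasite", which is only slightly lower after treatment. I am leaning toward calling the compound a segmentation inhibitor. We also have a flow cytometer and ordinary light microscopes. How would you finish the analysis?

First rename that column "Hoechst foci", then obtain a separate nuclear count with Giemsa. The parasite moves its chromosomes apart without dismantling the nuclear envelope, and its last nuclear division occurs as daughters form. Your treated cells never form daughters, so neighboring spots may belong to one undivided nucleus. Better DNA images would not tell you whether they do.

I would run the experiment as follows.

1. Make Giemsa thin smears of treated and vehicle cultures at two-hour intervals until after the controls mature, since the compound might only slow development. Score nuclear bodies and the presence of merozoites separately.
2. Alongside a late smear, stain a sample with Hoechst 33342 at 37°C for ten minutes and count foci.
3. Measure replication on the cytometer, using the Hoechst histogram and mean intensity of the schizonts.
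4. Apply one set of bins to both counts. Choose the highest from your mature controls so that parasites generally need the final division to reach it. With around twenty daughters, the cutoff should sit comfortably above ten.
5. Begin with 100 schizonts for each stain and treatment, in each of three independent experiments. Check that segmented controls give similar counts with both stains, because a mismatch there indicates faulty scoring.

Compare treated with vehicle parasites within each stain. If both counts fall, low DNA content points to unfinished replication, while normal content points to poor segregation. Normal DNA and plentiful foci with few Giemsa nuclei suggest a failed final division, which alone should leave up to about two foci per nucleus. A defect confined to segmentation predicts that all three measurements will be normal.

This comparison has had little validation, and crowded falciparum nuclei could merge on a smear. Present both counts, and use an envelope marker or electron microscopy before claiming that division is either blocked or complete.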